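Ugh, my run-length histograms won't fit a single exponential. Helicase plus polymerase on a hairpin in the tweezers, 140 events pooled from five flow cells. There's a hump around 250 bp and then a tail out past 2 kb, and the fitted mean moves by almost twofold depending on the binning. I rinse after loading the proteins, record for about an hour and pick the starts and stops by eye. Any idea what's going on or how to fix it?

My best bet is that you're missing short runs, which turns a decaying distribution into a hump, and that fitting sparse bins is making the mean unstable.

Drop the histogram fit. Set a cutoff where detection is reliable, around three to five times your noise, and fit the unbinned lengths by maximum likelihood. For one exponential, sum the distance travelled beyond the cutoff by all runs and divide by the number of real stops. Runs ended by tether breakage, the hairpin end or the recording end contribute distance but no stop. Bootstrap for errors, expecting roughly 10% at best.

Then plot Kaplan-Meier survival on a log y axis. If it's straight above the cutoff, you're done. If it bends, split by flow cell and by early versus late events. Differences between cells suggest force calibration or loading, while drift over the hour suggests ageing complexes and calls for shorter recordings. Rescore with a fixed pause rule too, since merging consecutive runs by eye can create a tail.

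If the tail survives, you may have two populations, such as helicase with and without an engaged polymerase. Compare their speeds and run a helicase-only control before fitting two exponentials. It's also worth scoring simulated runs in your real baseline noise, blind, to see whether you recreate the 250 bp hump.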